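Anyone blotting annexin A2 would assume that, if plasmin clips it, blocking plasmin should remove the clipped band. On endothelial cells in serum, the band persists, because another protease cuts close by. Preserving the whole protein takes inhibitors of both.

Blood stem cells may behave comparably. Drugs that dampen interferon signalling restrict their expansion in a low-inflammation medium but seem ineffective in an albumin medium, possibly because cytokines there compensate. The shared danger is judging one contributor while its replacement remains active.

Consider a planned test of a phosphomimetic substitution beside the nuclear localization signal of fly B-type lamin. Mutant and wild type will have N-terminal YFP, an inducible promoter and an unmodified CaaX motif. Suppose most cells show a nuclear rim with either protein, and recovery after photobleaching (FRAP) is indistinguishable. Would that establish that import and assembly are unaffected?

Only one contributor to envelope localization has been challenged. Import followed by assembly corresponds to plasmin, or to interferon signalling. Membrane binding by the farnesylated CaaX motif corresponds to the second protease, or the suspected cytokines. The mutation's effect could therefore be underestimated.

Because the farnesyl anchor can obscure an import or assembly defect in both readouts, the supportable conclusion is "no difference detected in the farnesylated protein". Add cysteine-to-serine CaaX versions of wild type and mutant, and repeat imaging and FRAP on all four. Score about 200 cells each at 24 and 48 hours. Cytoplasmic accumulation in the unanchored mutant, beyond that in unanchored wild type, would indicate impaired import or retention.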